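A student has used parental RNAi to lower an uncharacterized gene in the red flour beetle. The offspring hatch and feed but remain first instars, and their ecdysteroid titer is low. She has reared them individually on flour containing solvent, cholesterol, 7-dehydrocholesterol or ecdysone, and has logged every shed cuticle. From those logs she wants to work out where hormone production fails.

Suppose a molt occurs whenever hormone crosses a threshold. RNAi leaves some enzyme activity, so extra substrate can raise output wherever the weakness lies. A cholesterol shortage and a generally feeble pathway therefore both predict an extra molt, possibly in most larvae. Beating solvent at the second instar cannot separate them.

Their predictions diverge later, because bypassing the defect sustains development, while a modest boost leaves small, stalled larvae. So tabulate each animal's furthest instar, and let F be the fraction reaching at least the third. Subtract the background, then scale by what the hormone itself achieves:

R = (F on precursor − F on solvent)/(F on ecdysone − F on solvent).

Cholesterol near one, followed by normal development, suggests faulty uptake or trafficking. A jump between successive compounds brackets the last limiting step. A steady climb suggests weakness throughout. If only ecdysone works fully, separating those last two requires 5β-ketodiol and 5β-ketotriol.

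This reasoning rests on a few Drosophila knockdowns, so first confirm that dietary ecdysone carries your beetles through two molts.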